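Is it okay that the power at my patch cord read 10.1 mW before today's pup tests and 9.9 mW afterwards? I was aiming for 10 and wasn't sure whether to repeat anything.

Yes, that's fine, and there's nothing to repeat. Both readings are within 1% of your target, and a 2% change over a session is ordinary variation from the light source, the connectors and how the tip sits against the sensor. It is also much smaller than the usual differences in transmission between implants.

Record both values, report the power as approximately 10 mW at the patch cord, and keep the same settings next time. As a rule of thumb, I'd only investigate a change of more than about 10%, starting by cleaning the ferrule, reseating the connectors and letting the source warm up for 15 minutes before measuring again.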